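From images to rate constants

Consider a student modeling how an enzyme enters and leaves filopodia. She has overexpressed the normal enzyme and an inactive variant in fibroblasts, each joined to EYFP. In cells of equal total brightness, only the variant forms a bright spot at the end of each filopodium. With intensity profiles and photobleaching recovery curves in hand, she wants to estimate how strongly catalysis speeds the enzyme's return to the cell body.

A fitted return rate describes the whole fusion, including its fluorescent protein. EYFP tends to dimerize at high concentration. If the active enzyme limits its own delivery, the inactive variant alone may become concentrated enough for its tags to associate and delay departure. The fit would then credit catalysis with an effect that requires EYFP. Selecting equally bright cells cannot prevent this, since their filopodia may hold very different concentrations.

Before fitting anything, the student should therefore fuse both enzymes to an unrelated monomer such as mScarlet, preserving the promoter, linker and fusion site. She verifies that the new wild type is active and images all four fusions at comparable expression. For each, she divides mean tip intensity by mean shaft intensity, after subtracting background from both.

The accumulation belongs in her model only if the variant's ratio is reproducibly higher with either label. If it falls to about one with mScarlet, she omits it as a likely artifact and checks with monomerized EYFP which label was faithful. Trapping by dimerization remains a proposed explanation, but this comparison is informative whatever the cause.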